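Damaged cells can pass as live after lipid nanoparticle treatment

Within hours of lipid nanoparticle (LNP) treatment, harvested cells include a second population with lower forward scatter and similar side scatter. It grows with dose, to about 40% of cells. These cells have compromised membranes and nearly normal particle fluorescence, but practically no GFP reporter signal at four hours. The amine-reactive viability dye eFluor 450 labels only about half of them, even with longer staining, whereas propidium iodide (PI) with Annexin V labels them all. This happens in trypsinised HeLa cells given MC3 lipid particles.

A broad scatter gate plus that dye therefore counts damaged cells as live, understating damage and lowering apparent transfection. Flow cytometry measurements of LNP delivery that rely on such gating are at risk. The warning sign is a group of particle-positive, reporter-negative "live" cells, easily read as healthy cells with delayed expression or failed endosomal escape.

The stains possibly disagree because they enter damaged cells with different ease. The missing signal may reflect impaired translation or poorer escape. Alternatively, fragile cells may rupture during harvest and leak their GFP. Attached cultures look normal at four hours and lose little metabolic activity, although viability falls by 24 hours at high-uptake doses.

Use PI with Annexin V to identify the damaged cells. Stain unfixed cells in 100 µL of binding buffer containing 5 µg/mL PI and titrated Annexin V (1:200 is workable) for 15–30 minutes at room temperature in the dark. Add 400 µL of buffer and acquire without washing. If colours overlap, use parallel wells given unlabelled particles with non-fluorescent cargo.

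Gating the two scatter populations separately is a workable way to report each one's frequency, uptake and expression. Repeat this at each dose and time, because the low-scatter population shrinks after about six hours and shows weak GFP by 24 hours.

The scatter shift also occurs with empty particles, with SM-102 particles and in several other human cancer lines, varying in size and timing. The weak reporter signal and incomplete labelling may extend to other cells, formulations, harvest methods, and amine dyes or dilutions other than eFluor 450 at 1:2,500, so check your own system.

At your usual dose and time, compare scatter in untreated and treated cells, and stain split aliquots with your usual dye and with PI/Annexin V. Back-gate the particle-positive, reporter-negative cells to see whether they have low forward scatter.

If no such population appears and the stains agree, keep your gating. Otherwise, first try defining live cells as stain-negative cells in the main scatter population, and report the damaged cells separately before drawing conclusions about escape or delay.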